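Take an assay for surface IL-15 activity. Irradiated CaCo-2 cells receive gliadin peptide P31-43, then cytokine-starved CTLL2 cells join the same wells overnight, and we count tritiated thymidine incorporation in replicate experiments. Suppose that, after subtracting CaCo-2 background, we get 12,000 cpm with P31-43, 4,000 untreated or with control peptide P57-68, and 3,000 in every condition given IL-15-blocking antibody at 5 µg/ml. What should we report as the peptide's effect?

Let's follow the signal from its source. CaCo-2 cells make IL-15, CTLL2 cells respond by making DNA, and we count the thymidine retained in that DNA. Irradiation and background subtraction deal with the CaCo-2 contribution. The peptide adds 8,000 cpm, the control peptide adds nothing, and blocking IL-15 removes the whole difference.

The peptide is still in the well, so could it stimulate CTLL2 directly? If it supplied those 8,000 cpm independently of IL-15, they would survive the antibody, yet every blocked condition sits at 3,000. It could instead sensitise CTLL2 to existing IL-15, but that would require a large, sequence-specific effect on the reporter for which we have no evidence. More IL-15 activity from CaCo-2 is the likelier reading.

Where is that IL-15 when it acts? It could stay on the membrane or be released, and our antibody would block either form. For released cytokine to explain the result, it would have to carry most of the activity. Epithelial cells generally secrete little IL-15 and mainly present it bound to IL-15 receptor alpha, so surface presentation is the likelier route. Testing cell-free supernatant would confirm that.

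At the last step, cytokine becomes counts. Subtracting the 3,000 cpm that resists blocking leaves 9,000 against 1,000, nominally ninefold. But that denominator is a small difference, and a shift of just 500 cpm in it would give anything from sixfold to eighteenfold. The CTLL2 response is also not necessarily proportional to IL-15.

We should report that P31-43 raises CTLL2 thymidine incorporation threefold, from 4,000 to 12,000 cpm, and that the increase is absent with P57-68 and abolished by IL-15 blockade. The antibody-sensitive component rises from about 1,000 to 9,000 cpm. This supports increased IL-15 activity, most likely at the CaCo-2 surface, without giving a fold change in IL-15 protein.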